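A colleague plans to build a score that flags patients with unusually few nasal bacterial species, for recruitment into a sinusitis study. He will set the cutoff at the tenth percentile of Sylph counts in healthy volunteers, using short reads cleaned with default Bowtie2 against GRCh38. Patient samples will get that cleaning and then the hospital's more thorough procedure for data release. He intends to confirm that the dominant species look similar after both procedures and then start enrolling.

The cutoff will not transfer safely, because a species count belongs to the host filter that produced it. In default-cleaned nasal data, an additional Bowtie2 pass with `--very-sensitive-local` and unpaired mates lowers Sylph counts by roughly two-thirds. If the hospital uses that pass, someone who would have scored 36 could score about 12 and be enrolled because of processing. Inspecting dominant species would miss this, as overall composition changes very little.

He should obtain the hospital's exact settings, apply them to 5 to 10 volunteer samples, and compare counts from identical profiling runs. This will show the size of the shift, without establishing which count is right. Simply dividing the cutoff by three is inadequate, since a rough overall drop is no calibration for individuals.

For release, the procedure should use those strict settings against T2T-CHM13 and reject both mates when either aligns. For recruitment, he should put volunteers and patients through one identical filter, recalculate the percentile, and write the settings and reference into the score's definition before enrolling anyone.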